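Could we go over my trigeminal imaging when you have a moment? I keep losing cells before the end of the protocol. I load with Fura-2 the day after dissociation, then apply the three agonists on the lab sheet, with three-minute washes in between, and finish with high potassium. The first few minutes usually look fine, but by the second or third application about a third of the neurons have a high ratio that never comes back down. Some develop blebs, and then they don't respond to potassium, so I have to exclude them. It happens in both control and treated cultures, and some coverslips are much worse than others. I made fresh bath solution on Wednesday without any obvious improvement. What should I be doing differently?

My best bet is calcium overload from the agonists. In order of likelihood:

1. The stimulation is too strong. Try 10 to 20 second pulses near the EC50, wash for at least five minutes, and put the harshest agonist last.
2. UV exposure is damaging the cells. Dim the excitation, bin pixels and image every two to three seconds.
3. The neurons start out fragile, which would explain the bad coverslips. Shorten digestion, triturate gently and load with only 2 µM Fura-2 AM for 30 minutes.

Run sister coverslips with buffer alone under normal illumination, or agonists with only occasional images. Deaths with agonists alone indicate overload, while deaths in buffer implicate light or cell health. If losses persist, use one agonist per coverslip. Report exclusions by group, since you may be losing your strongest responders.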